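When preparation discards a distinctive part of a sample, the remainder misrepresents the whole, and repetition reproduces the error.

Consider a worm extract made without detergent and spun to remove debris. Membrane-bound protein sinks as well, sometimes more in one genotype. Every replicate blot of the liquid then shows an apparent shortage of a protein that has merely moved.

Or consider counting cells that have migrated through a porous membrane. Over a day or more, some fall off its underside and escape the tally. A treatment that weakens their grip can look inhibitory, however many wells are run.

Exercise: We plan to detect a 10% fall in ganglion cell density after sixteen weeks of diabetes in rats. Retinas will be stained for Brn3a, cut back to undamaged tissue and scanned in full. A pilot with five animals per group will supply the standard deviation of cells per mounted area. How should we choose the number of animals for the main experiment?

Solution: A power calculation assumes that the measurement tracks the true effect, yet this one follows a variable discard. Uneven losses add scatter, while losses tied to group shift the effect itself. The damaged edge corresponds to the pellet and the fallen cells. Because it is sparsely populated, cutting it away lowers totals but raises density.

Imagine that controls stay whole while diabetic mounts lose 15% of their area, at one-third of mean density. Their density is multiplied by 0.95/0.85, or about 1.12, which cancels the 10% fall. Extra animals would only sharpen the wrong answer.

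Pellets and wells can be saved and measured, whereas torn edges rarely can, so first redefine the outcome as density in a region preserved in every retina. Mark superior, close the relief cuts computationally, align the masks on the optic disc and intersect them. Take one value per pilot animal there, calculate sample size from that standard deviation, and analyse the main experiment the same way.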